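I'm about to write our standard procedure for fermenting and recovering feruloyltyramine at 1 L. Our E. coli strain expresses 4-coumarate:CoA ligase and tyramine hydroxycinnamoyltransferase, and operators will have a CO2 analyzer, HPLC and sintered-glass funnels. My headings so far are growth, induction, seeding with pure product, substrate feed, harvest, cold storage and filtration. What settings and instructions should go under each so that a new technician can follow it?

Delete the seeding section, and replace cold storage with an instruction to filter at harvest. Seeding looks like good crystallization practice, and it does eliminate the early spike in dissolved product. However, it does not prevent the accompanying fall in respiration, and you should expect more clogging with no gain in titer. Broth can also filter poorly after more than a couple of days at 4 °C.

I would write the procedure this way.

1. Use glucose-fed M9 medium, holding the pH at 7 and dissolved oxygen above 30%.
2. Add IPTG and allow overnight expression at 16 °C.
3. Begin production at 28 °C with the OD600 near 70.
4. Deliver ferulic acid at about 5 mM/h and tyramine at about 5.5 mM/h. Do not speed up to 10 mM/h, which causes lasting suppression of respiration and loses most of the titer.
5. Allow the product to precipitate on its own. If CO2 output dips and dissolved product spikes, continue the feed without adding solid. Respiration should return within about five hours.
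6. Track total product by HPLC, using whole broth diluted in 0.1 M CAPS at pH 11.
7. End the run when that total plateaus and respiration fades.
8. Pull the fresh broth through 16–40 µm sintered glass under vacuum. Rinse once or twice with 30–50 mL of 2% HCl, then dry the cake.

Since the advice on seeds comes from very little data, include a rule for changing it. Anyone proposing seeds must harvest seeded and unseeded cultures together and immediately time equal volumes through identical filters. Slow flow in the seeded broth alone rules seeds out. Good flow in both permits them only if they raise the titer. Clogging in both calls for testing an earlier harvest or a different separation. Issue the first version with no seeds and immediate filtration.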